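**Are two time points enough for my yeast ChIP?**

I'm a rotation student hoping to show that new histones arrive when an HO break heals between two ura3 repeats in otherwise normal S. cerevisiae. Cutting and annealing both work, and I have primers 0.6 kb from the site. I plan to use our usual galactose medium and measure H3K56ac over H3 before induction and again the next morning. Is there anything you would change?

**Best answer:** Above all, add a second flask containing 25 mM nicotinamide from induction until your final sample. Without it, expect a flat ratio, because sirtuins apparently remove the mark almost as it arrives, checkpoint or not.

Even inhibited cells lose the signal, so replace the overnight endpoint with closely spaced samples as the repair product emerges. Timing is poorly established, so measure repair in both flasks.

Compare (H3K56ac IP/input)/(H3 IP/input) with your starting value. You want a passing rise with nicotinamide that an uncut locus doesn't share.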